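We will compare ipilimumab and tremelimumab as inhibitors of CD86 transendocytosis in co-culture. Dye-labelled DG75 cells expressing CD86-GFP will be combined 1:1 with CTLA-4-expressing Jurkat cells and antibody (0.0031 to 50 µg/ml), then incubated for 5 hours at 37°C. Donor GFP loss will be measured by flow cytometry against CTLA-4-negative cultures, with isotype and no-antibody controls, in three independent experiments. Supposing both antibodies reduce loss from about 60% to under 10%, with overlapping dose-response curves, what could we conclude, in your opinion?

The design measures CTLA-4-dependent removal of CD86 directly. CTLA-4-negative cultures set the baseline for donor GFP, the isotype control accounts for nonspecific antibody effects, and the roughly 16,000-fold dose range should cover both ends of the curves. The antibodies have almost the same mass, so comparing them in µg/ml is fair.

Adding antibody at the start could give it a head start over CD86, before contacts form. That would matter if the cells held stable contacts throughout, or if you were claiming to disrupt existing ones. However, over five hours contacts form and break, and CTLA-4 cycles repeatedly through the surface, so blockade has to be sustained against continuing competition. Both antibodies also receive the same timing, so the comparison stands.

A fall from about 60% loss to under 10% represents more than 80% inhibition. Report that alongside each fitted IC50 and its confidence interval from the three experiments. You could conclude that both antibodies block CD86 transendocytosis almost completely, with similar potency and maximal effect in this assay.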